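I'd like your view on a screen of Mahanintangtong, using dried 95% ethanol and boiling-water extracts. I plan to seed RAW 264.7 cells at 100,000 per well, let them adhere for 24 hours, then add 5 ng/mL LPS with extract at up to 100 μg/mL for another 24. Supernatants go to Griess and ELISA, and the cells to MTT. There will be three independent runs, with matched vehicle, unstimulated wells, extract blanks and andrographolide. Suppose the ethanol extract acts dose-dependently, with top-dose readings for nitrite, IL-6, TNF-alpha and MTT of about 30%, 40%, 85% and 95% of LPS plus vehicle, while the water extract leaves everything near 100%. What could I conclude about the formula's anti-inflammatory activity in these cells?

Griess measures a coloured product of nitrite, so extract pigments could add absorbance, while reducing compounds could scavenge nitric oxide or suppress colour development. Your blanks cover pigment, and a nitrite spike into extract-containing medium would check colour development. However, neither effect would explain IL-6 falling 60% in an antibody assay, and general interference with ELISA detection should have pulled TNF-alpha down similarly.

Fewer living cells would also release less of everything, and plant reductants can conceal that by reducing MTT directly. But you would need to lose roughly 60–70% of the cells while MTT stayed at 95%. Cell-free blanks would expose direct reduction on that scale, and the largely preserved TNF-alpha also argues against widespread early death.

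If the extract had no biological activity, I would expect all readings near 100%, as with the water extract. If it simply killed cells or neutralised LPS, TNF-alpha should fall substantially too. Your pattern is biologically reasonable, since TNF-alpha is released early, whereas IL-6 and inducible nitric oxide synthase depend more on later, secondary signals.

Provided the controls behave, you can conclude that the ethanol extract has anti-inflammatory activity in LPS-stimulated RAW 264.7 cells. At the top dose it reduces nitrite by about 70% and IL-6 by about 60%, with little effect on TNF-alpha and no appreciable cytotoxicity by MTT. The water extract is inactive on these measures up to 100 μg/mL, suggesting that the active constituents are better extracted by ethanol or do not survive boiling.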